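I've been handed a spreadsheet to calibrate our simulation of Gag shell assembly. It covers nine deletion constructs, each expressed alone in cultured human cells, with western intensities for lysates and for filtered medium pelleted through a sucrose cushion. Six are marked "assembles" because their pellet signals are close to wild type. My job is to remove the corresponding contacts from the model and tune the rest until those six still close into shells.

Before fitting anything, I need to know whether anyone saw shells. These columns record Gag that left cells and sedimented. A mutant can do that abundantly without making recognizable particles, perhaps as aggregates on vesicles. With such a label, I would be forcing the model to build something the protein never builds.

I'll rename the column "release of pelletable Gag," calculate it as 100 × (mutant pellet/lysate) / (wild-type pellet/lysate), and mark assembly as undetermined.

The real labels must come from electron microscopy. I'll request thin sections of producer cells fixed about 48 hours after independent transfections, including all six apparent successes, wild type and empty vector. Round buds and free shells near 100 nm will count as assembly. If there are only broad, dense membrane patches, I'll want the pellet imaged before entering a failure.

I can't substitute an assumed error rate, because the evidence for this artifact is too thin to supply one. Nor will I turn each failure into an essential contact, since a deletion might simply misfold the protein.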